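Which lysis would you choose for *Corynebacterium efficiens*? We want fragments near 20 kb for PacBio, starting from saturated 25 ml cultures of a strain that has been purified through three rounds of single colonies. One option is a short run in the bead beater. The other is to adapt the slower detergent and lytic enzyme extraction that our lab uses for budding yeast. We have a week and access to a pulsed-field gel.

Most people would worry that a yeast method will bring in DNA from stray yeast, but your repeatedly purified strain makes that an unlikely problem.

What matters more is that the second option uses an enzyme product on something lacking its named substrate. That looks pointless only if the product is one enzyme. Preparations made from culture fluid often retain several, and the unadvertised ones can act on other targets.

If your yeast enzyme is Zymolyase, it supplies protease alongside β-1,3-glucanase. Corynebacteria have no yeast glucan, yet Zymolyase with mixed detergents releases roughly 20 kb DNA from *C. glutamicum*. Protease action is the plausible, unproven explanation. Physical lysis of that species gives only 2–8 kb, and detergents alone fail. Dismissing the enzyme could therefore leave you with plenty of DNA that is too short.

I'd pilot the second option, since the support comes from a single isolate of a relative. Resuspend a pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A, with SDS, Triton X-100 and Tween-80 at 2% each. Include 30 units of Zymolyase 100T, and don't swap in a purified glucanase. Start with 30 minutes at 50°C, which is meant to favour the protease, and follow with 3 hours at 37°C. Process an enzyme-free tube alongside, extract both gently with phenol–chloroform, and proceed if your gel shows DNA near 20 kb.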